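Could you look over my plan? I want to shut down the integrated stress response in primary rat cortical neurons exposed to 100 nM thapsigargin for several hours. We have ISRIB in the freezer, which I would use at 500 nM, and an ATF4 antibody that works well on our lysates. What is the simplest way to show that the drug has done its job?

Measure protein synthesis as well as ATF4. In these neurons, expect ISRIB to restore translation partly while leaving ATF4 nearly intact, although it suppresses ATF4 in HEK293 cells and neighboring non-neuronal cells. Your blot could therefore make an active drug look useless.

Compare vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor does suppress neuronal ATF4, so the drugs are not interchangeable. Image homopropargylglycine incorporation in individual neurons, and test your stock on HEK293 cells. Findings differ between labs, so let these controls establish how your cultures behave.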